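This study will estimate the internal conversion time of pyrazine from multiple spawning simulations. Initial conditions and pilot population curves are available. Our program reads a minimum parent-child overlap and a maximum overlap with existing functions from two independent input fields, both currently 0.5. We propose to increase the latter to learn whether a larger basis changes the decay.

Raising an overlap limit can suppress spawning when the same number also sets how closely a child must match its parent, as omax does in FMS90. Our program has independent fields, so relaxing the redundancy limit leaves the parent requirement untouched. An ordinary basis enlargement test is appropriate.

We will first fix the coupling threshold low enough to capture the rise of each peak in the pilots. We will use standard Gaussian widths and a minimum spawning population of 0.01.

With the parent-child minimum held at 0.5, we will then set the redundancy limit to 0.5, 0.6, 0.7, 0.8 and 0.9, reusing the same initial conditions. For each setting, we will record basis size, populations and fitted decay time. We will monitor norm, energy and the conditioning of the overlap matrix, because very similar functions can cause numerical trouble.

We will report the decay time where further enlargement no longer changes it appreciably, or state that no plateau was reached. A plateau will establish stability with respect to this limit alone.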